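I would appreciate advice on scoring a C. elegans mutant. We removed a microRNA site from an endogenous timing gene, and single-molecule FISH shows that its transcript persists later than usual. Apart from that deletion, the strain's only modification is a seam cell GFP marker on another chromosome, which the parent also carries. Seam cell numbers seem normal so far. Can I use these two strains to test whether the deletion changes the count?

Yes, those strains will do. GFP can conceal an overexpression phenotype when it is fused to the derepressed protein and weakens it. Your GFP is a separate marker, so the timing protein is unaltered and you need no second background. Pilot a few temperatures, fix your conditions, and count seam nuclei in stage-matched mutants and parents, blind to genotype. Report the difference and its confidence interval beside the FISH measurements. If the counts agree, conclude that the deletion prolongs expression without detectably changing seam cell number under the conditions tested.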